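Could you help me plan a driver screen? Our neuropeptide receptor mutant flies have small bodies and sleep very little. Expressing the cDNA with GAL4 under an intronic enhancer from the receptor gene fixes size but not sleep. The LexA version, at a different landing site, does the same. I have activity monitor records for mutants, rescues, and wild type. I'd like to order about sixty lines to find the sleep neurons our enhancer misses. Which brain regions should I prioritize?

Hold the order until you have measured sleep in flies carrying each driver alone. An enhancer fragment can itself disrupt one phenotype and hide its rescue while another recovers completely. Your two drivers share that fragment, so their agreement does not establish that any neurons are missing.

Use flies with normal receptor function, no effector, and the same driver copy number as your rescues. Run them beside background-matched flies without the driver and your rescued mutants. If both drivers shorten sleep, suspect the fragment. Another enhancer in the same vector and site will help exclude the backbone.

Next, choose a sparse driver from an unrelated gene that overlaps the neurons you already targeted. Confirm the overlap with an endogenous reporter and check that it leaves sleep normal. Use it for rescue and knockdown with the original fragment absent. If sleep is restored by rescue and lost on knockdown, pursue its receptor-expressing cells, which your screen would have passed over.

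Nobody knows how common this interference is. If your drivers prove harmless, the screen becomes reasonable, alongside checks of timing, dose, isoform, and background.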